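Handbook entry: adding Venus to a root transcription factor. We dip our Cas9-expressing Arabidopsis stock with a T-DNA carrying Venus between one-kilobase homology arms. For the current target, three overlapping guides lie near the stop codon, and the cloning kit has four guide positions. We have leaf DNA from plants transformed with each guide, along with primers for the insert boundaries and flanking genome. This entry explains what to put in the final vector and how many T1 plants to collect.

Junction bands arise whenever repair joins donor sequence to the expected flank, even if the other end is wrong. Only some of these plants have a usable allele, and that share can change with the construct.

1. Measure indels in about twenty transformants per guide, using our Cas9 stock. Better cutters tend to give more knock-ins, but performance in an all-in-one vector can mislead.

2. Clone the winner once and leave the other positions unused. This is the most important choice. If that guide is efficient, repeats or backup guides may contribute no further cutting and can cost you most of your precise events. The mechanism is unknown.

3. Keep separate tallies of junction-positive and precise plants. Call a plant precise only when primers beyond both arms yield the correct full-length allele. Junction counts can hold steady while usable insertions dwindle, so never choose a vector from them.

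4. Stop redesigning if a few percent of plants are precise. At that level, additional cassettes are more likely to hurt than help.

5. If precise plants are rare, around half a percent, try the next-best guide alone and a vector with three identical or four different cassettes. Poorly targeted sites are where additions can pay off. Consider them also when guides cannot be tested. Reusing one U6 promoter appears acceptable. Always dip the original vector in the same batch for a fair comparison.

6. Collect about 3/p T1 plants, with p as the precise fraction. At 0.025, for example, 120 plants give a 95% chance of at least one event.

7. Verify that any added cassettes increased indels and precise yield. Apply Fisher's exact test to precise counts, or test for a trend with cassette number, because small counts fluctuate widely.

These rates are rough guides from limited evidence, and other groups' experience is mixed. Use step 7 to check the advice at your locus.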